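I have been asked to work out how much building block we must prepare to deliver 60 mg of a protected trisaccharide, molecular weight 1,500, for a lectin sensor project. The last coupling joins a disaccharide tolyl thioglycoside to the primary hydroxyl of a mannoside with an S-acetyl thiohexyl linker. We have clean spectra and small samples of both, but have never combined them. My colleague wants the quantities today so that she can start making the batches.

The quantities depend on the coupling yield, and here that depends heavily on what enters the flask first. I would normally allow 70–80% for a primary alcohol with everything premixed. But this linker is a thioester, which a sulfur-seeking promoter probably attacks even far from the reacting hydroxyl. Adding NIS/TfOH or p-TolSCl/AgOTf to both partners could leave me almost nothing, so larger batches would be a poor remedy. I need to spend the promoter on the donor first.

That order may deliver around 70%, but the precedent is narrow and the mechanism is inferred. I will budget for 50%.

Moles of acceptor equal target mass divided by the product of molecular weight and fractional yield. That gives 0.060/(1,500 × 0.50), or 80 µmol. With acceptor at 0.9 equivalent, I need 89 µmol of donor. I will send these instructions with the numbers.

1. Stir the donor by itself with activated 4 Å sieves in 0.89 mL of dry dichloromethane for 30 minutes, then chill to −78 °C.
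2. Deliver 267 µmol of AgOTf in 1:1 ether/dichloromethane straight into the liquid and wait five minutes.
3. Inject 89 µmol of p-TolSCl by microsyringe. Any surplus would survive to meet the linker.
4. Watch for the color to fade within seconds and the donor to vanish by TLC within about ten minutes. If either lingers, stop and check the reagents.
5. Only then run the acceptor, in dichloromethane, slowly down the cold wall.
6. Warm to −20 °C over an hour. Once the acceptor is gone, add diisopropylethylamine, filter through Celite and purify.

I will pilot this with our samples, confirm the mass and the S-acetyl signals near 2.3 and 195 ppm, and recalculate from the isolated yield. If the activated donor decomposes too soon, I will consider an imidate or install the sulfur afterward.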